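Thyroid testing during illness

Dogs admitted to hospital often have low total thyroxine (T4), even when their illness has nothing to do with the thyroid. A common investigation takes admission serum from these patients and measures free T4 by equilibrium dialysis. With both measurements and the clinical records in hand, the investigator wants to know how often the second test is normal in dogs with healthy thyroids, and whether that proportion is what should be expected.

The expectation must come from dogs with low total T4. Figures for all sick dogs are higher because they include animals with normal total T4, in which free T4 is seldom abnormal.

Begin by requesting the testing laboratory's results for sick euthyroid dogs in this subgroup. Where only pooled data exist, use p = 1 − f/t, in which p is the proportion with normal free T4, and f and t are the fractions with low free and low total T4. For illustration, f = 0.16 and t = 0.40 give 60%. The approximation assumes that free T4 is rarely high, and is low only when total T4 is low.

Without local figures, state a range from about two in five to nearly all. Findings are limited and inconsistent, and the cause is unresolved, so verify the expectation locally. The range may not extend to mild illness, sighthounds or dogs receiving thyroid-suppressing drugs, and it does not describe sensitivity for hypothyroidism.

Next, control the measurement conditions, which can alter the proportion as much as twofold. Identify the kit and reference interval, run pilot samples, and use a single laboratory and a single thaw. Compare patients of similar severity, since free T4 tends to fall as illness worsens.

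Confirm thyroid status independently, because low free T4 in a sick dog does not prove hypothyroidism. Look for normalisation after recovery, two to four weeks after discharge, although this timing may not suit chronic disease. Count one admission sample per dog and give exact binomial intervals.

To allow for imprecision, multiply the lower reference limit by the coefficient of variation near that limit. Shortfalls smaller than the product, around 1 pmol/L, are borderline.

Finally, make any comparison with chemiluminescence on the same aliquot, reporting both classification agreement and Bland-Altman limits. Methods that agree on average can disagree about individual dogs, and neither should be presumed superior.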